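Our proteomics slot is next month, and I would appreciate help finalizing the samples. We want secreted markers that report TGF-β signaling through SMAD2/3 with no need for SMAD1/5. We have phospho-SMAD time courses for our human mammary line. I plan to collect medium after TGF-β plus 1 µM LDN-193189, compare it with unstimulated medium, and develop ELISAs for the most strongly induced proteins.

Change the treatment before collecting medium, or your shortlist may include proteins that need SMAD1/5. LDN-193189 at a fully BMP-blocking dose suppresses only part of their phosphorylation by TGF-β signaling, conceivably because ACVR1 remains a docking site next to TGFBR1.

Keep the 1 µM LDN-193189 and supplement it with 0.125–0.25 µM SB-431542. Avoid the usual 10 µM, which also silences SMAD2/3. Blot at your time course's peak, and pick the minimum supplement that leaves phospho-SMAD1/5 at resting levels with phospho-SMAD2 essentially preserved. Choose ELISA candidates from that medium.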